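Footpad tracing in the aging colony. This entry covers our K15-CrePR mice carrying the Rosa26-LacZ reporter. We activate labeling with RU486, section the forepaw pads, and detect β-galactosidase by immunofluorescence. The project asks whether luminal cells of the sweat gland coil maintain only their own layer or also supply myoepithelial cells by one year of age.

A quick experiment in adults could falsely report bipotency. K15 specificity appears to decline with maturity, so even brief adult dosing directly marks persistent myoepithelial cells.

1. Administer a piloted pup dose daily on P5–P9. This is the critical choice, because early induction favors luminal cells. Do not drift later, as P9–P21 is unmapped.
2. Harvest some mice at P22 and stain for K8 and p63 to establish where the label began.
3. Calculate labeled myoepithelial cells over total labeled coil cells per mouse from confocal stacks. Require nearly zero, with luminal signal clearly above vehicle, because contamination persists. Otherwise, lower the early dose or validate another driver.
4. Keep littermates for one year without redosing, which would mark both layers. House age-matched vehicle litters separately to measure leak.
5. Score coil, duct and epidermis individually. Consider fate change only beyond what baseline contamination and leak explain, since both mimic it.
6. Run an adult-induced LacZ pilot alongside the first litter and look for label in both layers, because outside results are inconsistent.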